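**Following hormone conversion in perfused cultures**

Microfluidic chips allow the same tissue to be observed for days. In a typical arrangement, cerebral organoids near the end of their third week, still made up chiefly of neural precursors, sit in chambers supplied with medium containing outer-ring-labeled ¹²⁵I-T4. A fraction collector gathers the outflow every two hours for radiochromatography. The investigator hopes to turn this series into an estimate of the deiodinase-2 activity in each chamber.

Outflow has the same weakness as medium drawn from a dish: it contains only what the cells let go. Young organoids may yield no detectable T3 even when the enzyme is working. Intracellular binding has been suggested but not tested, and the tissue also contains T3-degrading deiodinase-3. More frequent collection overcomes neither obstacle.

The estimate should therefore come from organoids taken off the chip, rinsed, and sonicated cold. Reasonable conditions to try first are 50–100 µg protein, tracer with 1–2 nM T4, and 20 mM dithiothreitol, held at 37°C for 1–3 hours. Nonradioactive T3 at 10 nM competes for deiodinase-3 and so preserves the radioactive product. Stop with two volumes of cold methanol, which extracts bound and free hormone together, and separate the supernatant by chromatography. Keep T4 consumption below one fifth.

To obtain the rate, subtract the tissue-free blank from the proportion of counts in T3, double it to allow for label lost as iodide, multiply by pmol T4, and divide by mg protein and hours. This gives the tissue's enzyme capacity, while the outflow describes its release of hormone.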